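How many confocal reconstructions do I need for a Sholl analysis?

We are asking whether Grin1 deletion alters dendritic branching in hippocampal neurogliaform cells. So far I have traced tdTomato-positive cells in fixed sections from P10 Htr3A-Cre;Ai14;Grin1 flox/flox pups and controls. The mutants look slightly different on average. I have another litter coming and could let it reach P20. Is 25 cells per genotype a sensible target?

Your 25 mutant cells would probably include only about six without synaptic NMDA current. This driver leaves around half of labeled cells in the control range, diluting any branching difference, and waiting until P20 is unlikely to help.

Use acute slices for the next litter. Patch with biocytin, measure each cell's NMDA/AMPA ratio, and then reconstruct it. Compare cells below the lowest matched control ratio with their neighbors above it, and with wild type. Allow four fills per null cell, but check that yield early, since it rests on limited evidence.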